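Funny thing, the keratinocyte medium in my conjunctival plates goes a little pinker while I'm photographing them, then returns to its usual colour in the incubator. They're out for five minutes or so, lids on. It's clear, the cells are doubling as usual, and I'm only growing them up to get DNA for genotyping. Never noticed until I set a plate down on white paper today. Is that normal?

Yes, that's completely normal. The medium is buffered with bicarbonate, and plate lids aren't airtight, so CO2 escapes on the bench. The pH rises slightly and the phenol red turns pinker, then it all reverses in the incubator. The white paper just made it easier to see.

Five minutes of that won't bother the cells or affect your genotyping, so carry on as you are.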